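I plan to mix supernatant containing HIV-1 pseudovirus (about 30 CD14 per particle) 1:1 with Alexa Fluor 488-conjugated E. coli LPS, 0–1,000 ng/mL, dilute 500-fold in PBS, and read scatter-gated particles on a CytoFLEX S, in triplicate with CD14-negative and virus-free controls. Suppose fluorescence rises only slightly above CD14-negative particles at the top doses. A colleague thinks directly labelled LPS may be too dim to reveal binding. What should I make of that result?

I'd first ask where fluorescent LPS staining normally works. It is a method for cells such as monocytes, which carry tens of thousands of CD14 molecules or more. It relies on that abundance, because even a sparsely labelled ligand then adds up to a bright event. Does a virion offer the same advantage? With about 30 copies, it has roughly a thousandth as many sites.

If I allow one LPS per CD14 and, as a rough estimate, one dye or fewer per LPS, I get at most about 30 fluorophores at saturation, and perhaps only a handful at partial occupancy. I'd expect background in this channel to be equivalent to tens to hundreds of dyes, depending on the setup. Bound LPS aggregates could be brighter, but I can't count on them, and they can self-quench. Even full binding could therefore give just the slight shift described. The controls tell me where background lies, but none shows that I could detect 30 occupied receptors.

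I also wonder about occupancy. Efficient loading of CD14 depends on LPS-binding protein, which the supernatant may supply only if it contains serum. The 500-fold dilution then lowers the top dose to about 2 ng/mL or less, allowing bound LPS to leave before acquisition. Either could weaken the signal, although fixing them wouldn't lift the ceiling on brightness.

So I think your colleague is probably right. The small shift is compatible with real binding and can't show that the CD14 is inactive or binds poorly. I'd calibrate the channel in fluorophore equivalents, then switch to biotinylated LPS with streptavidin-PE, which is much brighter per site, supplying LPS-binding protein and reading promptly after dilution. I'd use PE anti-CD14 as a detection benchmark, keep the virus-free control for aggregates, and check that unlabelled LPS or a blocking antibody removes the shift. Capturing particles on LPS-coated beads and measuring p24 would provide confirmation independent of single-particle brightness.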